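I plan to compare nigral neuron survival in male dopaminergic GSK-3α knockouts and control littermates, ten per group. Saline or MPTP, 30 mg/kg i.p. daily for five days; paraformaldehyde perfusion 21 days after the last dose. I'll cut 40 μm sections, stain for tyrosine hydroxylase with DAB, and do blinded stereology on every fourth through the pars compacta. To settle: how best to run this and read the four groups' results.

The main interpretive risk is that MPTP can suppress tyrosine hydroxylase (TH) in living neurons, making them look lost. This is greatest in the first days after dosing. By 21 days the lesion has largely stabilised, and stereology counts a faint cell the same as a dark one, so residual suppression is more likely to inflate the loss modestly than to create a large genotype difference. A Nissl counterstain on the same sections checks this cheaply: death lowers the total neuron count, whereas suppression shifts cells into the TH-negative category.

Unequal toxin exposure could also mimic protection. MPP+ enters through the dopamine transporter, and a DAT-Cre knock-in reduces transporter expression. If that is the driver, controls should carry the same Cre allele, which removes the difference.

The design is suitable, with those details settled. Process all groups together, confirm antibody penetration through the sections, and use the optical fractionator with a random start, measured mounted thickness, guard zones and consistent boundaries excluding the ventral tegmental area. Analyse counts per mouse for a genotype-by-treatment interaction. The two saline groups show whether deletion alters baseline numbers, and control saline versus control MPTP establishes the lesion, roughly 30 to 50% being plausible on a susceptible background. A smaller proportional loss in knockouts, mirrored in total neurons, indicates protection, and a larger loss indicates sensitisation. Similar losses suggest that GSK-3α is dispensable in this model, while sparing of TH counts alone indicates preserved phenotype.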